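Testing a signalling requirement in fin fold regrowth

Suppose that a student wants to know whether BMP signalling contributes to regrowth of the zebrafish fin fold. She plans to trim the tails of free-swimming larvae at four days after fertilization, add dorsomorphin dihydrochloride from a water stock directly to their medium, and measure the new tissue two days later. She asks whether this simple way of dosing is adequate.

Bath dosing with this compound needs extra preparation in early embryos. Given at 10 μM from late blastula, the water-dissolved salt moderately dorsalizes zebrafish whose chorions have been removed. A less firmly supported finding is that the effect is greatly diminished when chorions remain. A poor response at that stage is therefore followed by a repeat without chorions before the dose is raised.

Free-swimming four-day larvae have already hatched. They have no chorion to remove, and adding the drug to their medium is the appropriate method.

The student should prepare a 10 mM stock in water and keep aliquots at −80°C. Each microlitre of stock per millilitre of medium gives 10 μM, and she should choose a concentration that the larvae tolerate, as for any larval drug treatment. After trimming the fin folds under anaesthesia at a consistent position, she assigns siblings to drug or an equal volume of water. She should then dose directly into the wells as planned and measure regrowth from the same landmark in both groups.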